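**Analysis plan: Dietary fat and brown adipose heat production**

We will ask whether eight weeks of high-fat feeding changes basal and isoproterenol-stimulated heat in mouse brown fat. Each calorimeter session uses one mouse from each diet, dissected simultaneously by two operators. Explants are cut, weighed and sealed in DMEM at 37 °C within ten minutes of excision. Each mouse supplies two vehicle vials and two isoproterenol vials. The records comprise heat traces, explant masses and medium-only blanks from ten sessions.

**Handling assessment.** Basal readings become misleading when intact explants wait on ice for hours. Brown fat can then lose around half its resting output, even in a mitochondrial preservation buffer, while keeping its stimulated output. A long wait would therefore call for DMEM at 37 °C, a six-hour limit and a comparison with fresh tissue. Our explants reach warm assay medium within ten minutes, so they already are fresh tissue. We will use the standard analysis, with no storage control or adjustment.

**Steps**

1. We will confirm from the loading records that tissue and medium totaled 200 µL in every vial, taking 1 mg of tissue as 1 µL, and that drug or vehicle was added just before sealing.
2. We will omit the first 45 minutes as equilibration. Vials will be excluded only for documented technical faults, such as a failed seal.
3. With diet labels concealed, we will select one analysis window that ends before the cumulative curves begin to flatten.
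4. We will subtract the session's mean blank heat from each vial's heat over that window and divide by explant mass in grams.
5. Duplicate vials will be averaged, giving one basal and one stimulated value per mouse. The mouse is the experimental unit.
6. For the primary outcome, we will calculate the high-fat minus control difference in basal heat within each session. We will report the mean paired difference and its 95% confidence interval.
7. Absolute stimulated heat will be analyzed in the same way. Fold stimulation, defined as stimulated divided by basal heat, will be compared on a logarithmic scale and shown beside both absolute values.

**Interpretation.** A lower baseline in either group will be read as an effect of diet on heat per gram of explant. Fold responses can be reported as measured, because no cold storage has lowered their denominators.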